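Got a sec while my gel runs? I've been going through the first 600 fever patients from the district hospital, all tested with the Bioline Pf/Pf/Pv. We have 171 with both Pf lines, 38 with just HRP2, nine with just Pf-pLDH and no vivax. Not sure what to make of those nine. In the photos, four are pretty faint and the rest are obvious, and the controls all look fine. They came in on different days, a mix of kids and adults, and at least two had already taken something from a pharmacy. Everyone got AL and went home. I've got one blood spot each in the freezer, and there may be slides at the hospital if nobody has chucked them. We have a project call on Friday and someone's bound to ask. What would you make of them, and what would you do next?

I'd log them as malaria, species unresolved. P. malariae and P. ovale can trigger this kit's Pf-pLDH line alone, though perhaps not everywhere, so check by PCR. Other possibilities are hrp2/3 deletions or, for the faint four, false positives or low-density infections. Line strength won't tell you species. Pharmacy treatment fits poorly, since HRP2 outlasts pLDH.

Ring the hospital today to save the slides, and ask when the photos were taken, as lines appearing after 30 minutes don't count. Extract half of each spot alongside a few double positives, and run qPCR for all four species first. Recall any ovale patients to assess for primaquine, since AL won't prevent relapse. Test confirmed falciparum for hrp2 and hrp3, with 3D7, Dd2 and HB3 controls. Call deletions only on repeat failure with two single-copy genes amplifying. If hrp2 is present, check density and HRP2 antigen.

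On Friday I'd say, "Nine of 218 positives, about 4%, were Pf-pLDH only. All were treated, and we aren't counting them as falciparum or deletions unless PCR confirms it."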